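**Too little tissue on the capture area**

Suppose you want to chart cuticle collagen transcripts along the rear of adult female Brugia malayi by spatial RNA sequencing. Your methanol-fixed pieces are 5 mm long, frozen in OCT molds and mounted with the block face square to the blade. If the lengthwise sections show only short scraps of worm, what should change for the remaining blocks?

**Likely cause:** Squaring the block does not level the worm inside it, and a small tilt takes such a thin specimen out of the cutting plane.

**Remedy:** Re-embed before cutting. Practical experience, though no formal count, shows that this makes intact longitudinal sections of these fixed worms easier to obtain. The extra handling leaves RNA integrity about the same.

**Steps:** Prepare a flat layer of frozen OCT on the cryostat chuck. Transfer the frozen piece onto it, cover it with OCT and let it harden. Do this for each remaining block, then cut at 8 µm.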